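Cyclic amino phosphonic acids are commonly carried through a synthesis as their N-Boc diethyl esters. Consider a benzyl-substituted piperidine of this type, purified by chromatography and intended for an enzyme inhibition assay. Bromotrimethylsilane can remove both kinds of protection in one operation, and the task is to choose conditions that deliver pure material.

Cleavage liberates ethyl bromide, which may alkylate the exposed nitrogen at ambient temperature. Because protonation can be incomplete, merely withholding base is unreliable. Suspend the substrate in dry acetonitrile with 3-mercaptopropyl silica, the scavenger, and triethylamine, allowing three to four equivalents of each. Introduce about eight equivalents of bromotrimethylsilane at 0 °C and complete the reaction at room temperature. Filtration, evaporation, aqueous methanol treatment and desalting follow. The procedure's generality is unproven, so examine a small preparation by LC-MS and proton NMR for the N-ethyl derivative before scaling up.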